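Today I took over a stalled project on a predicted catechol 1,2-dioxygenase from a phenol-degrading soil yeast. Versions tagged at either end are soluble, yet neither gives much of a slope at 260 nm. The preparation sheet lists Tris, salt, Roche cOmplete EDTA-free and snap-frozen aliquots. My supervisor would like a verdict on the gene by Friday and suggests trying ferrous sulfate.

I notice that both constructs went through the same cocktail and the same freezing. Either could hide nearly all the activity, so moving the tag has settled little. Those sensitivities come from one yeast enzyme, and I need to see whether ours behaves similarly.

My priority is fresh lysate without the tablet. I will split a new pellet, break both halves cold at pH 7.5 without EDTA, and give only one half the cocktail. I will immediately read them at 260 nm in 50 mM Tris-HCl, pH 7.5, with 0.5 mM catechol at 22°C, alongside an active control. I will subtract the empty-vector rate.

If the untreated half works, I will spike a portion with cocktail, reproducing the old concentration and exposure. A fall would confirm interference, and I could report a functional gene. I cannot count on rescuing the frozen aliquots by desalting.

Iron comes later, if the clean lysate fails. Poor loading remains possible, but ferrous sulfate can itself inhibit, so adding it now could confuse matters.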